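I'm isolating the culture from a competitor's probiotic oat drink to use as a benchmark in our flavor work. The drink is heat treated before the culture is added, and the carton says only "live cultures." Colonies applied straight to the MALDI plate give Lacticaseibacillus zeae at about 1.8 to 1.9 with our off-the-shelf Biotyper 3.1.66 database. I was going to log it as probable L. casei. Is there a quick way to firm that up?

Check for L. rhamnosus first. When a commercial probiotic is spotted directly, it is the likeliest source of an L. zeae hit between 1.7 and 2.0 in that database. Being well represented there does not stop it from matching the wrong species.

Choose a specific PCR, checking that it amplifies known L. rhamnosus but not L. zeae, L. casei or L. paracasei. Back up a positive with a second assay, since support for this shortcut is limited and comes from supplements. Turn to L. casei and L. paracasei assays if amplifiable DNA tests negative.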